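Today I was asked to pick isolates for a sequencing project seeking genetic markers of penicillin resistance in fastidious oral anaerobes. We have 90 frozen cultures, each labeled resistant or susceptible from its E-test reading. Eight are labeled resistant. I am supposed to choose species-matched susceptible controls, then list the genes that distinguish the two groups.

Everything depends on my controls really being susceptible. Strips can underread penicillin MICs in these anaerobes, so a true resistance gene could appear among my controls and be discarded. Perhaps half the resistant isolates are mislabeled, though that proportion is uncertain and I need to check it here. Confirming only the eight would expose none of them. I will test the other 82 alongside them by agar dilution, include reference strains, and apply the same breakpoint. Then I will assign both groups from those results before ordering any sequencing.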